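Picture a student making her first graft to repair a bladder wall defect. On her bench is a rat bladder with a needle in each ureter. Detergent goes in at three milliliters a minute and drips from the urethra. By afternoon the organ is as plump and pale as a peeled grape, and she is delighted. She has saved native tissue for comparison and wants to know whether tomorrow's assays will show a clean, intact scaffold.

That plumpness is what would worry an experienced eye, because it means fluid is backing up. You might think that stretching helps the detergent work. In fact, she should expect a thinned wall, half or more of the collagen and glycosaminoglycan gone, and two or three times the DNA that free drainage would leave. Extra detergent time mostly costs more matrix. Next time she should cut off the apex first, let fluid run from the ureters straight out through that hole, and widen it if the organ swells. Then she should confirm the result against her native tissue.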